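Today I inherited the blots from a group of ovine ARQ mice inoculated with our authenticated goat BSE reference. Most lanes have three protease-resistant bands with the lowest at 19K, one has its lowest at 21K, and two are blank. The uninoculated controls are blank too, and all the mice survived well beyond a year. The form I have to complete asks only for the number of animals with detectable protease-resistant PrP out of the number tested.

The 21K lane makes me pause, so I should work out whether it affects this job. Recipients can change the fragment pattern, and an ARQ mouse given true BSE occasionally looks like a scrapie case. That matters when someone uses band size to name an unknown agent. If that were my task, I would need brain-by-brain typing and efficiencies from three hosts, looking for weaker transmission in VRQ mice than in either ARQ or bovine PrP mice.

My form asks only whether resistant PrP is present. A brain with a 21K fragment is just as positive as one with 19K, so variation between the two cannot change the count. I have no strain call to make and no reason to request more mouse lines.

I will score the blots in the normal way. After confirming that digestion and positive controls worked, I will count every lane with the characteristic resistant bands, including the 21K lane. The two blank animals remain in the denominator, and I will report positives over total tested.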